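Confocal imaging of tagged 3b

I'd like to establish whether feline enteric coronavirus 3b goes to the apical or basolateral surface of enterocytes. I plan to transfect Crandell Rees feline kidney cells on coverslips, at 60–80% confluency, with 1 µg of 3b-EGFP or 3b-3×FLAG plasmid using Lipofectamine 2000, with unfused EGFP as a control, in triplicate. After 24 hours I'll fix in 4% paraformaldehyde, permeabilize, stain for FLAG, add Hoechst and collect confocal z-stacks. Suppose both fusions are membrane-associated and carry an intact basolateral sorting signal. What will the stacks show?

A basolateral sorting signal can produce a basolateral distribution only if the cell has built separate surface domains. That requires a polarised epithelium, with continuous tight junctions preventing apical and basolateral membrane proteins from mixing. Crandell Rees cells are fibroblast-like in culture, and at 60–80% confluency on glass, one day after transfection, they will not form such a layer. This is a much larger problem than a possible difference in sorting preferences between kidney and intestine. Polarised kidney cells often read basolateral signals correctly, whereas these cells lack the destination itself.

The geometry could also suggest polarity where none exists. Spread cells are roughly a micrometre thick or less at their edges, comparable to confocal axial resolution, so the upper and lower membranes merge there. The flat membrane against the coverslip can look particularly bright and be mistaken for basal targeting. Agreement between the two tags would not expose this, and soluble EGFP provides no reference for membrane polarity.

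The stacks will most likely show both fusions on intracellular membranes, in perinuclear or punctate patterns, with any protein that reaches the surface spread over both upper and lower faces. Unfused EGFP will fill the cytoplasm and nucleus. There will be no interpretable apical or basolateral preference, despite the intact signal, so the result cannot establish where 3b goes in enterocytes.

The constructs should instead be expressed in polarised monolayers on permeable filters, ideally derived from feline intestinal organoids, with Caco-2 or MDCK cells as practical surrogates. Polarity should be confirmed by transepithelial resistance and continuous ZO-1 staining. The 3b signal can then be compared in xz sections with an apical marker such as ezrin and a basolateral marker such as Na⁺/K⁺-ATPase. The coverslip experiment remains useful for checking expression and organelle association.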